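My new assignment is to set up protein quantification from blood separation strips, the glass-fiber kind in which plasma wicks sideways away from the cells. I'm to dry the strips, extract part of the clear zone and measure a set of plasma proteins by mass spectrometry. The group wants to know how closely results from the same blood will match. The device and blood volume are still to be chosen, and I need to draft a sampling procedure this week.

I should skip the plasma nearest the red cells, cut at a fixed distance and normalize to total protein. My default will be one 1.5 × 1.7 cm piece, from about 5 to 20 mm past the red edge. Choosing any clean-looking patch won't do, since the skipped band yields nearly twice the protein per area.

Those figures apply to one design carrying 250 µL of healthy venous EDTA blood, dried overnight. Our setup may differ, so I'll divide three strips from a single draw into successive 5 mm sections, elute them in matching volumes and look at raw total protein per area. If it starts high, my cut will begin where it levels out.

Then I'll multiply every response by the all-strip mean total protein over that strip's own total. In the established setup, this takes replicate variation for well-measured proteins down by more than half, to about what liquid plasma gives, so it's the first correction to use on ours. The draft will require the fixed cut, the normalization and a saved copy of the raw data.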